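It is natural to assume that a protein running high on a gel has lost none of its length. Yet yeast can both clip a secreted protein and coat it with sugars that retard it. The second change conceals the first, and a fragment is recorded as intact. Any separation along a single scale allows such mistaken identities.

**Worked case**

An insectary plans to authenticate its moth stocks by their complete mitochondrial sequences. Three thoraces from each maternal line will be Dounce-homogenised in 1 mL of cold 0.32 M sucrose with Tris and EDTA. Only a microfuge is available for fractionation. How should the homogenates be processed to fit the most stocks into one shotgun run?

Here the single scale is sedimentation rate, to which size, shape and density all contribute. Different objects can therefore share a pellet, and naming it by its force is as insecure as naming a band by its height. If nuclear material settles where mitochondria are expected, the insectary will pool too many stocks and cover each too thinly.

Where that material actually settles has to be measured. In moth thorax, a substantial amount remains after 1,000 × g, with small or fragmented nuclei an untested explanation. The pellet obtained next, at 6,000 × g, has no greater proportion of mitochondrial DNA than the starting tissue, and possibly only a quarter as much.

That spin should therefore serve as a second clearing step. Run successive supernatants at 1,000, 6,000 and 13,000 × g, for 10 minutes each at 4 °C, and extract the third pellet. For an unfamiliar species, choose the middle force by qPCR of mitochondrial and nuclear genes. Budget provisionally for about one read in four being mitochondrial, and confirm this with a pilot library before pooling.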